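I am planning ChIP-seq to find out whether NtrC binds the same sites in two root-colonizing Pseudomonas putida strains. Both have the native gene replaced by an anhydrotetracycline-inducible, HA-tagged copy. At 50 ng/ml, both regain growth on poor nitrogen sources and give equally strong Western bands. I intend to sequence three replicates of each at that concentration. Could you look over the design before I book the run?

Run both strains at 50 and 200 ng/ml in parallel, and measure phosphorylation in all four conditions. Matching bands can conceal a roughly fivefold difference in phosphorylated fraction, leaving shared sites undetected in either strain. Extra induction may recover peaks in one while raising background in the other.

Keep your triplicates, add untagged and uninduced controls, and verify that the higher dose increases NtrC. For Phos-tag gels, keep lysates cold and unboiled, apart from a heated control. The phosphorylated fraction is shifted/(shifted + unshifted).

Require enrichment above four and an irreproducible discovery rate below 0.05 throughout. Call a site shared when each strain passes at either dose, and also report the doses individually. Plot enrichment site by site, distinguishing promoters from other locations. Lower phosphorylation can weaken promoter peaks while adding peaks elsewhere, so totals cannot rank activity.

Even absence at both doses may reflect phosphorylation. Results elsewhere are mixed, so check NtrC's behavior by repeating ChIP-seq in a kinase-deficient mutant of the more phosphorylated strain.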